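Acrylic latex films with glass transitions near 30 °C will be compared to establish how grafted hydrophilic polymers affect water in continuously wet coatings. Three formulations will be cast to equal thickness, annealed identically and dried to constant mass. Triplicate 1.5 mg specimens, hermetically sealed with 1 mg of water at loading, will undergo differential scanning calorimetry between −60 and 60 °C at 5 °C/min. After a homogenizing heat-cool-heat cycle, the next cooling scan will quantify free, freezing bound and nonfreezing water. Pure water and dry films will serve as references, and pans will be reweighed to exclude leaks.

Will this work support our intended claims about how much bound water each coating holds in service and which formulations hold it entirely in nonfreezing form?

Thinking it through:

One milligram of water on 1.5 mg of polymer allows uptake of 67% of dry mass. If the films bind a few percent to perhaps 20%, supply is adequate. Evaporation inside the pan is also minor, since 40 µL of headspace holds about 5 µg at 60 °C and far less near freezing.

Nonfreezing water comes from subtraction, so a 1% error on the total is 10 µg, or 0.7% of film mass. We could still resolve several percent, provided we use the latent heat at the actual freezing temperature, which is over a tenth lower at −20 °C.

Time is less comfortable. The films first meet water at loading, and each excursion from 30 to 60 °C and back lasts twelve minutes, giving about twenty-four minutes above the dry glass transition. Taking a 100 µm film wetted on both faces and a diffusivity of 10⁻⁸ cm²/s, half-thickness squared over diffusivity is about forty minutes. Warmth shortens that, so water could plausibly reach many polar groups during the run.

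However, a continuously wet latex keeps absorbing well beyond that stage. Hydrophilic material between particles draws water osmotically into pockets, which grow only as the surrounding polymer creeps. Near or below the glass transition, that takes days to weeks, hundreds of times our exposure. The first water to arrive hydrates polar groups and does not freeze, while later water forms the clusters that do. A briefly wetted film could therefore show only nonfreezing water yet hold considerable freezing bound water in service. Because grafts alter uptake rates, even the ranking could change, and tight triplicates would not reveal it.

As designed, the work is unlikely to support either claim, and I am fairly confident that incomplete hydration is the main risk. We should soak the films at service temperature until their mass levels off, then blot, weigh and seal them, and measure on a first cooling scan before heating can rearrange the water.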